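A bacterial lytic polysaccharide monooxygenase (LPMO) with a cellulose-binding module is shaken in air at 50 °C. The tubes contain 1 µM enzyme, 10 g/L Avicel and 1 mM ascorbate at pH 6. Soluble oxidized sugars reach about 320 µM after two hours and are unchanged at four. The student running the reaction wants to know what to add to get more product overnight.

Product forms only while active enzyme, reductant and accessible cellulose are all present. Losing any one gives the same flat curve.

Each cleavage costs about one ascorbate, so:

ascorbate left ≈ starting ascorbate − soluble oxidized product − oxidized sites on the solid − side losses.

Here that leaves at most 680 µM. The last two terms are unknown, but usable reductant can survive four warm, aerated hours. The enzyme may fail sooner, probably through oxidative self-damage. In that case, more ascorbate cannot restart the reaction. Supplied with new enzyme, it can even lower the yield, probably by generating excess hydrogen peroxide.

It follows that the two additions must be tested separately. Divide the suspension into five portions, receiving nothing, copper-loaded enzyme, ascorbate, both, or cellulose plus ascorbate. Use the original doses and equalize the volumes. After 20 hours, filter, digest with endoglucanase and quantify oxidized dimers and trimers chromatographically.

If enzyme alone restarts production and the enzyme-free additions fail, add just 1 µM fresh LPMO. Include ascorbate only if the combination does better.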